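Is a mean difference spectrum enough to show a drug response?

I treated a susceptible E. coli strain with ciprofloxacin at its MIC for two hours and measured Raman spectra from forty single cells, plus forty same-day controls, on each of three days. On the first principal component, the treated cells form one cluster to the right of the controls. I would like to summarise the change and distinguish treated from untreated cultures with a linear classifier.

Averaging followed by a linear classifier is the usual approach, and its weakness is that opposite responses cancel. That matters when cells shift to both sides of the controls, as can happen near the MIC with gentamicin or amoxicillin. Your ciprofloxacin-treated cells form one cluster on one side, so their mean represents them well.

Go ahead as planned. Average each culture's corrected, normalised spectra, and plot treated minus same-day control to show the change. Fit your linear classifier to the culture means, holding out whole days to check it, and treat three days' accuracy as preliminary.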